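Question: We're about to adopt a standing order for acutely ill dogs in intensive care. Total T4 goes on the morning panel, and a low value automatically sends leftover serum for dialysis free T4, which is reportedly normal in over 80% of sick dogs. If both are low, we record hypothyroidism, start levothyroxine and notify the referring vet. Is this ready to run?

Best answer: Your confirming test sees only patients flagged by the first, but its reputation was earned on flagged and unflagged patients together. When the same disturbance can push both tests down, the second one's false alarms cluster in exactly the cases sent to it.

Illness can lower both total and free T4. As an illustration, imagine 100 sick euthyroid dogs, of which 30 have low total T4, and 15 of those also have low free T4. Free T4 is normal in 85% overall, yet your order would mislabel half of the dogs sent for confirmation. They would then recover on levothyroxine, apparently vindicating the diagnosis.

The real proportion with normal free T4 in this subgroup spans 41% to 97%. Experience differs among laboratories and no one yet knows why, so you might mislabel very few dogs or more than half.

Make two changes before starting. Get your own laboratory's rate for severely ill euthyroid dogs with low total T4, using its present kit and reference interval, as figures from other conditions may not carry over. Then replace the automatic diagnosis and prescription with "thyroid status undetermined; repeat total and free T4 after recovery, two to four weeks after discharge."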